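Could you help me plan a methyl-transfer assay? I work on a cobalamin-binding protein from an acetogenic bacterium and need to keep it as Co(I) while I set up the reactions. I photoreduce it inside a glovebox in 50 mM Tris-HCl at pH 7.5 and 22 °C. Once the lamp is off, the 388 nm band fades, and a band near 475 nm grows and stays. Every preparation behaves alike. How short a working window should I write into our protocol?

A Co(I) decay curve reflects the protein and its solution together, however reproducible it is. In the photoreceptor CarH, Tris gives faster anaerobic conversion to Co(II) than phosphate does, so your window may be needlessly short. That may not carry over to your protein, but it is easy to test.

First, move half a preparation into 50 mM sodium phosphate with 100 mM NaCl at pH 7.5. Use thorough buffer exchange, because a tenfold dilution would leave 5 mM Tris. If phosphate precipitates a metal that your assay needs, screen other buffers instead.

Next, photoreduce both halves identically, keeping pH, ionic strength, temperature and degassing matched. Record both bands and, for exponential traces, fit A(t) = A∞ + ΔA·exp(−kt). If the rates differ, titrate Tris into the phosphate sample. A rising k implicates the Tris solution, although it does not prove direct reaction.

Finally, confirm Co(II) by EPR on frozen aliquots. Its persistence argues against a substantial air leak, without excluding trace oxygen. Work in whichever buffer preserves Co(I) longer, where about 90% will remain after 0.1/k.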